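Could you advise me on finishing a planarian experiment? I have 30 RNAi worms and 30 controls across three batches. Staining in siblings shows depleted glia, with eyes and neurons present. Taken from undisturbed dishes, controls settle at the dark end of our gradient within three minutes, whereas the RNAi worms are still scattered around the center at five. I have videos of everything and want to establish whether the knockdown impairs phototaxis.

Your existing assay is the right one. Glial loss can be overlooked when rested worms perform about as well as controls, and in that case it is worth retesting after 20 minutes of shaking under a lamp. Your animals already fail straight from undisturbed dishes, so that challenge would add little.

Go ahead with the videos. Score every worm once a minute, giving darker positions higher values and retaining animals that never arrive. Compare each group's mean with the midpoint using one-sample t-tests, leaving out time zero and applying a Bonferroni correction. Then compare RNAi worms directly with controls in a model that accounts for batch and repeated readings of each animal. That direct comparison answers your question.

Extract speed and heading too, because worms may stay near the center either by barely moving or by wandering without direction. Finally, confirm glial depletion in the animals you filmed. If the group difference holds, report impaired performance after knockdown, while allowing that the gene may matter in other tissues.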